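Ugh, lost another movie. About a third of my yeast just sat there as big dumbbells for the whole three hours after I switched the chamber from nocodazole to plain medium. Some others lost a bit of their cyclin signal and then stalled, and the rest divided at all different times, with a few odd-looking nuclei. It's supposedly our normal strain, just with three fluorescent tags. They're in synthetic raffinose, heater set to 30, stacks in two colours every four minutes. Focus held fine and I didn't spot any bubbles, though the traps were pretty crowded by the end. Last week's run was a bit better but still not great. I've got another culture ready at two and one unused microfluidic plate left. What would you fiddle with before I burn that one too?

I'd drop the on-chip nocodazole. Dumbbells, scattered divisions and odd nuclei suggest poor spindle recovery, and PDMS can absorb the drug and leak it back. If you just need mitoses, film untreated cells and align them on anaphase onset. For synchrony, arrest MATa cells with alpha factor in a flask (about 5 µg/ml, or 50 ng/ml for bar1, for two to three hours), then wash and load.

If recovery is the experiment, arrest in a flask, wash three times in warm medium, then load and keep the flow going. Use glucose unless you need raffinose for galactose induction. Some odd nuclei may persist, because even after washout many cells can slip out of a long arrest before every kinetochore attaches. Count cyclin loss as recovery only if Mad2-GFP has left the kinetochores first.

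Light damage is my next suspect, especially for the stalled cyclin loss. Halve the exposure, take fewer slices, and load about a third as many cells to ease crowding. Check the temperature at the plate, too.

Before opening that plate, film untreated cells on an agarose pad for 90 minutes, with your old settings on one field and brightfield alone on another. If only the fluorescence field stalls, it's the light. If both divide, blame the drug or chamber. If neither does, save the plate and compare against the untagged parent, since tags, particularly on tubulin or cyclins, can upset mitosis.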